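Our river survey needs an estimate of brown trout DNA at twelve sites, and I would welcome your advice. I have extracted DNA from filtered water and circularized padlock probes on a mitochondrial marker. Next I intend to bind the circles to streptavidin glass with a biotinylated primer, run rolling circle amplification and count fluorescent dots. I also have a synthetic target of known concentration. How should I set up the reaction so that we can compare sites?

Your dots arise as phi29 copies each tethered circle into a long strand that binds many fluorescent probes. With ordinary buffer, that strand spreads across the coated glass as a dim, ragged patch with several peaks. It may be missed or counted repeatedly, and sites with little trout DNA could appear empty.

Add PEG 4000 to 15% while the strands grow, and expect about one bright, round dot per bound circle. Compaction oligonucleotides are a poor replacement.

Once the circles are captured and washed, apply a mixture of 15 µl of 50% PEG 4000, 27.75 µl of water, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs and 1 µl of 10 U/µl polymerase. Allow two hours at 37 °C, sealed and humidified. Wash, stain, wash again and average at least three fields at 20×.

The optimum is known for just one kind of slide, so first check dot number and appearance at 0, 10, 15 and 20%. Carry dilutions of your synthetic target through the entire assay, because ligation is incomplete and capture loses about half.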